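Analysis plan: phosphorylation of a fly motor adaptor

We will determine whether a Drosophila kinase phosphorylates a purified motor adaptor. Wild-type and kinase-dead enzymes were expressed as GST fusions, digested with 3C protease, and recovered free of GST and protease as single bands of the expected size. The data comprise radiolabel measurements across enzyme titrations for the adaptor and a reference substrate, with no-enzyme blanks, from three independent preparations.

A rushed reading of the darkest lanes could misstate how efficiently the adaptor is labelled, because signals that have reached a plateau make good and poor substrates look alike. We will therefore use only the range in which incorporation is proportional to enzyme concentration.

Attribution would also be in doubt if the reactions contained intact GST fusion, since such preparations can label proteins that the kinase alone does not, despite normal controls. Here, GST was removed before any measurement. The data already describe untagged enzyme, so no further tag comparison is needed and the standard analysis applies.

We will subtract the corresponding blank from each measurement and fit signal against enzyme concentration for each substrate. Relative efficiency under these conditions will be the adaptor slope divided by the reference slope, at matched substrate molarity, reaction time and exposure. We will present each preparation's value and the mean.

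If labelling is reproducible and absent with the kinase-dead enzyme, we will conclude that the kinase directly phosphorylates the adaptor in vitro. We will make no claim about transport in living flies.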